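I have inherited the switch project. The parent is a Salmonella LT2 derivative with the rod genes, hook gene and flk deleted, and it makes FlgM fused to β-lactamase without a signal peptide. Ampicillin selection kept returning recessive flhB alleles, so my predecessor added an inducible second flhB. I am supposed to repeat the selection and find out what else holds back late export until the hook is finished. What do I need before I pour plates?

I should sort every survivor by export route before calling it a switch mutant, with secY and fliQ as my first suspects. Hunting for a new regulator would miss both. Ampicillin rewards any route to the periplasm, and prl alleles of secY let Sec carry signal-less proteins. With flhB covered, they could be half my collection, and sequencing the reporter or flagellar genes would show nothing.

1. Mutants may be as rare as one per billion, so I will plate about a billion cells from each of at least ten independent cultures, keeping the second flhB induced. I will start with bile-salt agar and 15 µg/mL ampicillin, calibrated against the parent, then replica-plate to remove background and keep both large and small colonies.

2. I will delete fliP in every isolate. This is the test that matters most. If resistance persists, I will sequence secY and look for deletions joining the upstream flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR can speed the sorting.

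3. In the rest, I will separately delete fliK and restore flk. Either should stop late export in mutants with a partly defective FliP, FliQ or FliR pore. Such pores probably slow FliK enough for it to act on FlhB, so needing FliK does not mean anything was built. Mutants lacking FlhB's cleaved domain will not need FliK.

4. I will measure ampicillin MICs with FlgE-Bla and FliK-Bla in a rodless background. Most pore mutants should export less, though a normal value will not exclude one.

5. If an allele recurs independently and proves recessive, I will supply that wild-type gene too and reselect. Covering fliQ can expose fliP, fliR and fliK alleles.

Slow FliK transit is only an inference, and the proportions rest on thin evidence, so I will tally my own classes.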